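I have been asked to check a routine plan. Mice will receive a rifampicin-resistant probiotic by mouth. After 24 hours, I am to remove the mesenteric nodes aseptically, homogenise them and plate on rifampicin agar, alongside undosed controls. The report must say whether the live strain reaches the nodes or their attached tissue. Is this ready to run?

Resident bacteria are the obvious worry, but selective agar and undosed controls cover that.

What makes me pause is grinding up a structure together with whatever lies on it, since the two then become indistinguishable. Flow cytometry does this to cultured epithelia, counting cells perched on the sheet as members of it. In nodes, bacteria on the capsule and lymphatics can give hundreds to a thousand colonies with hardly any inside. To claim entry, I would need to count by compartment across whole stained sections as well.

But a colony can only be misassigned if my question separates inside from outside. The report asks about the nodes or their attached tissue, so a bacterium in an adjoining vessel is a true positive. Culture alone answers that. I will run the plan unchanged, count the colonies, and report viable bacteria per mouse in nodes plus attached tissue at 24 hours.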